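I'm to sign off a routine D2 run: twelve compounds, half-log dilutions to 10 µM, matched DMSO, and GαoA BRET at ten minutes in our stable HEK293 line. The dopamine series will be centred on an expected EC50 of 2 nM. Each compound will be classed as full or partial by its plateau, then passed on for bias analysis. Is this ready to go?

That expected potency gives me pause. If so little input drives the response, the detector may run out of range long before the activity does, and everything beyond that point will tie. I remember this from APC, a protein that stimulates ubiquitin tagging of β-catenin. With the kinases fully active, so much gets tagged anyway that good and poor APC variants are hard to separate.

My equivalent of the dwindling substrate is the G protein sensor. Dopamine needs something like 150 nM for half-maximal GRK2 recruitment, so 2 nM suggests plenty of spare receptors. Even an agonist that looks dead in a cAMP assay can reach dopamine's plateau under these conditions. I'd be labelling weak compounds full.

I'll predict 95–100% for the agonists and amend the plan. Other labs don't all find this, so aripiprazole goes on the plate as my check. If it ties with dopamine, these plateaus can't classify efficacy. I'll add Gαi1, also at ten minutes, for the ranking. For bias I'll pass on transduction coefficients from operational-model fits, each compound's log(τ/KA) minus dopamine's, to be compared with the same quantity for arrestin.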